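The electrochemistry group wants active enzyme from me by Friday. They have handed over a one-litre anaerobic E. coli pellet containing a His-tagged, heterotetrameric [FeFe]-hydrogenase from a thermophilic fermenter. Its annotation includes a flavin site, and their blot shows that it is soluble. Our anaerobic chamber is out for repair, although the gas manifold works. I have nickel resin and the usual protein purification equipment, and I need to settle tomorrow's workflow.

With the chamber down, detergent in a capped tube feels safest. However, that route can give a respectable protein yield with dozens of times less activity. I will sonicate instead, relying on nitrogen-saturated buffers and argon flushing to limit oxygen.

This pellet needs 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl and 25 mM imidazole, plus lysozyme and DNase I. I must include 1 mM DTT and 2 mM FMN, because the sparse evidence supports the whole procedure rather than sonication alone.

I will use 20% amplitude in 5-second bursts with equal rests, keeping below 10 °C. Three to five minutes of pulses is only an untested guess at this volume, so I will watch for released protein to plateau. After a sealed, cold spin, the supernatant goes directly onto resin equilibrated without FMN.

Before delivery, I will check hydrogen-dependent benzyl viologen reduction per milligram in extract and eluate. Fresh dithionite might improve stability, so I will compare portions with and without it once I have checked the resin's tolerance.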